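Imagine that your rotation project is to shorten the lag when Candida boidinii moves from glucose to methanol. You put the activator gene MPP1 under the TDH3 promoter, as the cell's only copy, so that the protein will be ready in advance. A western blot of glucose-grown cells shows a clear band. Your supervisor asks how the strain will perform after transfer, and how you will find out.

Most of us would predict a head start, but you should expect no growth. We call TDH3 strong, yet the comparison that counts is with the native promoter after methanol has induced it. TDH3 falls short, and the protein on your blot dwindles after transfer. The cell then makes too little alcohol oxidase, which generates formaldehyde, and too little dihydroxyacetone synthase, which consumes it.

So make copy number your variable. Construct strains with one, two and three confirmed copies, and a control complemented under the native promoter. Measure activator and target RNA before transfer and hourly for four hours, since an early lead can vanish. Follow growth for days, assaying the medium with Nash reagent as you go. No formaldehyde and no growth suggests that oxidation barely started. Formaldehyde that lingers suggests an imbalance.

You want the smallest dosage that grows and clears formaldehyde like the control, and here even three copies may fail. Few strains have been characterized, so test yours. And if expression must respond normally to methanol concentration, leave the native promoter in place.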